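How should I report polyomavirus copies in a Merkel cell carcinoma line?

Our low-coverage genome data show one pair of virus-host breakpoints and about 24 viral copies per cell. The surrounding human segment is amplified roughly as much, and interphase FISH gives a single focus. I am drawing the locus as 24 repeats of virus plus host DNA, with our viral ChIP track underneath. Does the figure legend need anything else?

Your data support alternating repeats, but they don't establish that all 24 copies belong to them. A virus-only tandem array has two host junctions however long it grows, so low coverage can miss it. FISH can merge neighboring arrays, and depth estimates can agree despite extra copies. I can't say how common this is in Merkel lines, but you can test yours at a matched passage.

Run a virus-probed Southern with an enzyme that cuts your integrated viral sequence once. Include a noncutter digest to check for episomes. In the single-cutter lane, tandem copies and episomes run at unit length, while your proposed repeats give junction bands predicted by the breakpoints. Multiply 24 by the junction bands' fraction of the signal.

Compare that estimate with two-color fiber-FISH for virus and flank. Score about a hundred virus-positive fibers, including those without flank, and size arrays from the highest counts because fibers break.

Until then, write that additional virus-only arrays are not excluded, and label the ChIP track as an average over all copies.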